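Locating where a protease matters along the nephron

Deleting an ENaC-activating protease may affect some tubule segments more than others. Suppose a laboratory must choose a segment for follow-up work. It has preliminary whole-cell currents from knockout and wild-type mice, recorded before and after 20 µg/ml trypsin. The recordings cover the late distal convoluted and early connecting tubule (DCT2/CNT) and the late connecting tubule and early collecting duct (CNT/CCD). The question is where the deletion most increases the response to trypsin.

A ranking based on final-to-initial ratios could select the wrong segment. CNT/CCD current rises spontaneously, which can masquerade as activation. The true response usually peaks within 3–5 minutes and then declines, so late readings can also hide an effect. Giving weak responders longer adds still more drift. A sound ranking requires recordings made on a common schedule.

1. Locate the peak in pilot recordings. The timings below come from one laboratory and were not tested against plateau readings. Make any adjustment for all groups before collecting data.
2. Include 2 µg/ml soybean trypsin inhibitor in every trypsin-free bath to prevent premature cleavage.
3. Remove and restore 4 µM amiloride in two-minute cycles throughout, verifying complete washout. Define ΔI as the current just before reapplication minus the blocked current.
4. Obtain two baseline cycles. The second, at −1 minute, is the reference.
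5. Add trypsin to both solutions at zero. Take the main reading at +3 minutes, and continue cycling past five minutes.
6. Repeat the schedule with a mock exchange in separate cells for all four combinations of segment and genotype.
7. Compute R = ΔI(+3)/ΔI(−1). Each treated cell's corrected effect is its R minus the mean R of its matching controls.
8. Overlay treated and control time courses. Proteolytic activation should be fast and clearly distinct from run-up.
9. Within each segment, subtract the mean corrected wild-type effect from the mean corrected knockout effect. Compare these differences, with their uncertainty, to choose the segment.

Inspect absolute currents before deciding. Wild-type baselines are several times smaller in CNT/CCD, making ratios noisier, and a larger relative gain need not mean more added current. Expect little or no wild-type response even when the assay works. The final ranking describes trypsin-activatable current and does not give the fraction of incompletely cleaved channels.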